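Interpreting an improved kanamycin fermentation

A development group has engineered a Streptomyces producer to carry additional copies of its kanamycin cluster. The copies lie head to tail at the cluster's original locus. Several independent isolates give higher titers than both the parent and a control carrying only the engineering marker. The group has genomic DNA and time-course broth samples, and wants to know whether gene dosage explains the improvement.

Begin by asking where the extra copies are. When a cluster is added at a distant site, such as the ΦC31 attachment site, its context changes along with its copy number. A single relocated copy may then equal the two-copy strain, or may offer no advantage. Crediting dosage in that design requires a strain with the native cluster deleted and one copy at the integration site. Evidence for such position effects is limited and laboratories report mixed outcomes, so anyone using that design should check their own background.

Here the copies are in tandem at the native locus. They remain in the same chromosomal neighborhood, so the confound largely disappears and a relocation strain is unnecessary. The ordinary comparison is appropriate.

1. Measure copy number in each isolate by sequencing depth or quantitative PCR against a single-copy gene outside the repeat, normalizing to the parent.
2. Confirm that the repeated unit contains the whole cluster and matches the parental sequence.
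3. Ferment the independent isolates, the parent and the marker-only control together in replicate, using the same medium and inoculation procedure.
4. Measure titer and biomass over time, so that better growth is not mistaken for greater production per cell.
5. Measure copy number again at harvest, because tandem arrays can shrink by recombination.
6. Calculate the gain as the mean titer of the amplified isolates minus that of the marker-only control. Show the spread among all isolates, including the weaker ones.

If the amplified isolates retain their copies and consistently outproduce the controls at comparable biomass, report that increased cluster dosage raised kanamycin titer. The gain need not be proportional to copy number, since precursor supply may become limiting.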